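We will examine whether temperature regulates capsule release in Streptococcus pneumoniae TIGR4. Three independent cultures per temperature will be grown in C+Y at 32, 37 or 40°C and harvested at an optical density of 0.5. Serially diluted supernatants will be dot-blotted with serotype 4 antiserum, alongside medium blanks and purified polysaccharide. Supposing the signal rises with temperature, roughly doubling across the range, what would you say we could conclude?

Pneumococci can autolyse, so the detail to weigh is whether cultures at the temperature extremes might spill capsule simply because they are unhealthy. That would require appreciable extra lysis before harvest. However, 32 to 40°C spans the range this organism meets between the nasopharynx and a febrile host, and TIGR4 in C+Y should still be growing at an optical density of 0.5, ahead of stationary-phase autolysis. Harvesting at the same density also gives comparable biomass. Slower growth at 32°C would allow more time for polysaccharide to accumulate, which works against the observed trend, and a rise already present at 37°C could hardly be heat damage.

Poor culture health is therefore an unlikely explanation. With clean medium blanks and dilutions read within the linear range of the standard, you can conclude that capsule release depends on temperature, with about twice as much serotype 4 polysaccharide released per unit of biomass at 40°C as at 32°C. That increase could arise through greater synthesis, readier shedding or both.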